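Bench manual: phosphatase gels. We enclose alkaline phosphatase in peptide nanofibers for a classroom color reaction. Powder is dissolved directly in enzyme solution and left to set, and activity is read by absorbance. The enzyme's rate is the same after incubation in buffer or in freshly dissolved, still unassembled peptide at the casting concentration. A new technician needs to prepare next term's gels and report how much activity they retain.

Fibers need to be grown and purified beforehand when their free monomers inhibit the enzyme. Here unassembled peptide leaves the rate unchanged, so cast the gels as usual.

1. Dissolve the peptide with the phosphatase, so that the growing network encloses it.
2. Keep an equal amount of free enzyme alongside, to account for ordinary decay.
3. Rinse the gels and assay the rinses, to detect escaped enzyme.
4. Divide total gel activity by control activity. Report this as apparent recovery, because slow substrate diffusion can lower the rate.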